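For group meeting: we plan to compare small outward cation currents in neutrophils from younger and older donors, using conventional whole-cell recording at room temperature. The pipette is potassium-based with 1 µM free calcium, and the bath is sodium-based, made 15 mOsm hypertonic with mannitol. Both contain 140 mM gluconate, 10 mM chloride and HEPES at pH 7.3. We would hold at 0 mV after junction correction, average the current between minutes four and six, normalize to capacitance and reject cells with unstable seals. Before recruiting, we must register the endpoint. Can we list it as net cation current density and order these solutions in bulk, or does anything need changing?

The endpoint holds if nothing except cations carries appreciable current at 0 mV. Gluconate deserves the first look, because it is treated as impermeant yet can pass through some anion channels, including those activated by swelling. Here both gluconate and chloride are equal across the membrane, so each reverses at essentially 0 mV and should carry almost no current, however permeant it is. The mildly hypertonic bath further discourages swelling, and that little mannitol is unlikely to disturb the comparison through shrinkage or radical scavenging.

Gluconate also binds calcium, which would matter if 1 µM were the total added. It is specified as free calcium, so that binding is part of the ordinary buffer calculation. The junction potential is already being corrected.

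Neutrophils have a large proton conductance, but with pH 7.3 on both sides, protons also reverse near 0 mV, and the channels should be mostly closed there. NADPH oxidase can generate an inward electron current that ionic symmetry would not cancel. However, conventional whole-cell recording dialyses these small cells quickly, and no NADPH is supplied, so little should remain by minute four at room temperature, even with raised calcium.

Seal leak reverses close to the holding potential, which makes it a small contributor once unstable cells are excluded. What remains is chiefly potassium leaving, less any sodium or calcium entering. Nonselective cation channels will contribute little near their reversal potential, so the signal should mainly reflect potassium-selective pathways. That is consistent with an outward current described as net, and dividing by capacitance accounts for differences in membrane area between donors.

None of these concerns is likely to undermine the design. It is reasonable, with good confidence, to register net cation current density at 0 mV, averaged over minutes four to six, and to order the solutions as planned.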